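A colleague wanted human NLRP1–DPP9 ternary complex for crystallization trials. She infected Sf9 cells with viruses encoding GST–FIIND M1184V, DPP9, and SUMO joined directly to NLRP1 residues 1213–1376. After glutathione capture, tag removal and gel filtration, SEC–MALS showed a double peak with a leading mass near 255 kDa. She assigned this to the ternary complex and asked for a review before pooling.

Her reading is sound. Copurification misleads when FIIND is the only source of UPA, because autocleaved FIIND stays assembled and forms only a weak binary complex, which dissociates during SEC–MALS. Her third virus, however, already supplies free UPA with its native N-terminus. The mass fits a DPP9 dimer, one FIIND and one UPA (200 + 35 + 18 = 253 kDa). She should pool the leading fractions and proceed. Since results vary between laboratories and the peaks overlap, she should confirm the mass during her usual check of the final pool.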